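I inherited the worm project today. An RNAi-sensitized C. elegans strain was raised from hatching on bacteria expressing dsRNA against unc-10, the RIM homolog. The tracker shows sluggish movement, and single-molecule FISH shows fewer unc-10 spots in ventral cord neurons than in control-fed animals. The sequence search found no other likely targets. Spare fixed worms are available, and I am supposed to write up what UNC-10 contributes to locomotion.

Writing this up now, I could blame UNC-10 for sluggishness caused partly by missing partners. Long knockdowns of fly active-zone genes can suppress partners nearly as strongly as direct RNAi, which no sequence search would flag. I don't know whether worms behave similarly.

My first job is therefore counting unc-13, unc-2 and rimb-1 spots per neuron in both groups, then staining for whichever decline. I'll consider a partner spared only if the confidence interval across biological replicates excludes substantial loss. If any drops, my report will say that several components were reduced together.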